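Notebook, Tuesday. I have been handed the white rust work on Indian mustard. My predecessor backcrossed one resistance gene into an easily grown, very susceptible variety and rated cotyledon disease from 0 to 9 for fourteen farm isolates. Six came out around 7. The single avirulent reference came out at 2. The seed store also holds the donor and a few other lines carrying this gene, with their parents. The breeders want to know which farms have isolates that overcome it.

Above all, I need to put those six isolates on a line known to express this gene strongly before I name any farm. So far I have only seen the gene in one background. In canola blackleg, background alone can lift an avirulent isolate from a resistant score into the susceptible range. It does so for some isolates and spares others, so my reference's 2 does not clear this line. I do not know whether white rust behaves that way, and even the blackleg evidence is narrow. Running the backgrounds side by side will let me check.

First I will verify the seed. I want plants homozygous for this gene with no other resistance genes. The donor may carry extras, so resistance there would not settle anything.

Next I will try the candidate lines against several known avirulent isolates and a virulent one, borrowing references if necessary. I will choose a line that restricts all the avirulent ones and succumbs to the virulent one. Those reactions will set my cutoffs, since blackleg numbers will not necessarily transfer.

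Then each farm isolate goes onto the chosen line, its parent without the gene, and the old line. If the parent is not fully diseased, I repeat the run. Otherwise tired inoculum or a generally restrictive host could pass for resistance.

I will start with eight seedlings per pairing and rate every cotyledon twice, once early and once when the parent is fully diseased. I will keep individual ratings, because mixed reactions or resistance that fades would hint at weak expression. An early reading alone could still mislead me.

Disease near the parent's level on the validated line will count as virulence. Clear resistance there, beside a fully diseased parent, will count as avirulence.

Today I will tell the breeders that the six are undetermined, and that even the final seedling results will not establish field performance.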